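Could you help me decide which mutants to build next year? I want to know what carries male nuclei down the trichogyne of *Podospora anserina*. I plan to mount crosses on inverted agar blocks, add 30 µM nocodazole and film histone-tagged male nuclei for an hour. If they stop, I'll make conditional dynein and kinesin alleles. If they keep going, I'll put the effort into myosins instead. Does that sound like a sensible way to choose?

Moving nuclei could send you after myosins while the microtubules are still there. In this mount, vegetative hyphae keep bundles at up to 175 µM nocodazole. At 350 µM they rapidly lose almost all of them, and trichogynes are nearly cleared too. That comparison is visual only, and results vary among labs, so establish your own dose first.

Use a female parent expressing β-tubulin-GFP. From a 30 mM stock in DMSO, try 30, 100, 175 and 350 µM on your blocks, with solvent-matched controls (about 1.2% at the top dose). Watch for precipitate. Image surface and deeper trichogynes straight away and after 15 to 30 minutes, and take the lowest dose that turns bundles into diffuse fluorescence. If that is 350 µM, include a washout to check recovery, since it isn't known whether so much is toxic.

During the crosses, track nuclei only in trichogynes that have visibly lost their bundles, and count those you reject. Choose your mutants from these cells, provided that the DMSO controls show intact bundles and normal migration.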